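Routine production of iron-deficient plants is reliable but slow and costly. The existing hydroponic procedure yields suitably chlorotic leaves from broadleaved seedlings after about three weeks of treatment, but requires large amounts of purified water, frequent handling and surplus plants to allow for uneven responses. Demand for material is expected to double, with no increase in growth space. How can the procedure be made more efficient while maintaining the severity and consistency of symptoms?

Start the deficiency earlier, in seedlings that have stored less iron. Much of those three weeks is probably spent diluting reserves. Raise seedlings on about 5 to 10 µM chelated iron and withdraw it once the first true leaves are expanding. Cutting treatment to 10 to 14 days would provide much of the extra capacity, although leaves may be smaller.

- Select for uniformity before plants take up space. Sow one seed lot densely, transfer only matched seedlings and rinse their roots.
- Add 2 to 5 mM bicarbonate, with nitrate as the nitrogen source, to stop roots mobilising residual iron by acidification.
- Try tap water or a blend with that buffered solution, since trace iron is poorly available near pH 8. Keep purified water if plants stay greener.
- Use shared, opaque, aerated tanks with lift-out lids and a fixed number of plants per litre. Top up between changes every seven to ten days, and sow weekly to keep the space full.
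- Keep manganese and zinc at full strength. In Arabidopsis, crowding weakens chlorosis, apparently because each iron-starved plant accumulates less of these metals. Your species may differ, so test a few densities before adding plants per litre, and check that less frequent changes don't leave plants greener.

Trial this beside the existing method for one cycle, comparing SPAD and usable leaf yield per square metre per week. If plants stall or develop necrosis, restore 0.5 to 1 µM iron. If the material must reflect iron deficiency without alkalinity, keep purified water and use 1 to 2 mM MES at pH 6 instead of bicarbonate.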